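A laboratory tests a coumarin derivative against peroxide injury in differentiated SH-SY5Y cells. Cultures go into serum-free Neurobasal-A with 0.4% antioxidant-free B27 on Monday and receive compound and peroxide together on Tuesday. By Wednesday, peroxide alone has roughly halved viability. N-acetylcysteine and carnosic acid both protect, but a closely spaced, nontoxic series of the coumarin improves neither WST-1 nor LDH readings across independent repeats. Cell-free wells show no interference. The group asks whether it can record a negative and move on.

Protection in SH-SY5Y peroxide assays can depend on the treatment medium. The concern arises when cells are challenged in DMEM with 1% serum, where a protectant may appear inactive even though N-acetylcysteine works. Although the evidence is limited, such negatives merit a repeat in Neurobasal-A with antioxidant-free B27.

These cultures had already been in that medium for a day when they were treated, and their response to carnosic acid confirms that medium-sensitive protection was detectable. The ordinary reading therefore stands, and no further medium comparison is needed.

For each readout, calculate percent protection as 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone). Give confidence intervals based on the independent repeats, so readers can see how large an effect has been excluded. Record that no protection was detected over the tested concentrations in this medium at about 50% injury, and proceed to the next candidate. As with any culture assay, the conclusion covers the cells and insult examined.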